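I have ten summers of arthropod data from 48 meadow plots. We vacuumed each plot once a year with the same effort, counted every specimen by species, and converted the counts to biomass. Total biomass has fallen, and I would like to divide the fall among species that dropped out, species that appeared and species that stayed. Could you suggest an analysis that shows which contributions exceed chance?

Split each plot-year's individuals randomly into halves, A and B, and partition biomass between them in both directions. These results are your zero-year baseline. Then compare years using those same halves, A with A and B with B, and regress each component on years elapsed, including zero. Look for departures from that baseline.

Halves share a date, so their differences contain no decline. Reshuffling pooled years while keeping their totals would build falling numbers into the baseline. Field validation is limited, so check against real replicates if you have any.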